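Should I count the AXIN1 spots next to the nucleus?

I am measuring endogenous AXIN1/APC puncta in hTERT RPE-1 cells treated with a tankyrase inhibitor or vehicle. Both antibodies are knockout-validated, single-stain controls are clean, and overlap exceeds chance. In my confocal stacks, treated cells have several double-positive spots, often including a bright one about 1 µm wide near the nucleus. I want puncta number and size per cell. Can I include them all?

Yes, segment all the puncta in 3D with the same rules for both conditions, and keep the perinuclear ones. Set thresholds from your negative controls, apply a fixed overlap criterion, and report number, volume and diffuse signal for at least 100 cells per condition across independent experiments.

A bright spot beside the nucleus needs extra work in HEK293 and its derivatives. Their adenoviral E1B-55k can pull even endogenous AXIN1, APC, DVL2 and tankyrase into typically one aggregate of 1–4 µm, which passes controls like yours because the proteins really are inside. Reports of these bodies vary between labs, so people using those lines should check by co-staining E1B-55k, score associated objects separately, and confirm by knockdown and in cells without it.

Your cells are RPE-1, which were immortalized with telomerase and carry no E1B-55k. You therefore need neither that stain nor that knockdown. Position alone does not make a spot an artifact, and discarding spots on that basis would bias your comparison.

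Go ahead with your count. Describe the objects as AXIN1/APC puncta, bearing in mind that individual destruction complexes may be too small for confocal imaging to resolve.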